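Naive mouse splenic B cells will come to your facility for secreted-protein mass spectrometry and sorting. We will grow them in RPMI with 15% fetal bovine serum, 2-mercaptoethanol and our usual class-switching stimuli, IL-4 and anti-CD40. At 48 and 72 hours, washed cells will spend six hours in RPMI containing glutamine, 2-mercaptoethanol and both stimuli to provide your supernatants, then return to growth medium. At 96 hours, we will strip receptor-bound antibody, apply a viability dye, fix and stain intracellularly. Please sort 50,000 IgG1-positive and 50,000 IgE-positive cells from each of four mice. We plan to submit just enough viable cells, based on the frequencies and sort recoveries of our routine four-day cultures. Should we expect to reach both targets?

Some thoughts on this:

The cell numbers come from routine four-day cultures, so I need to know whether these cultures will behave the same way. The collection medium keeps glutamine, 2-mercaptoethanol and both stimuli, but it lists no serum. That makes sense for mass spectrometry, yet it means the cells drop from 15% serum to none twice, for twelve hours in total, during their fastest growth.

Does continued stimulation protect them? IL-4 and anti-CD40 supply survival and switching signals, so I am not worried about losing the instruction to switch. They cannot replace the lipids, transferrin-bound iron and albumin in serum, however. Activated B cells can divide every eight to twelve hours, so two interruptions plus recovery could cost around one division, although the real delay may be smaller.

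Would that change the proportions at 96 hours? Class switching becomes more likely with successive divisions, and IgE generally needs more divisions than IgG1, sometimes arising through an IgG1 intermediate. A modest delay therefore cuts most deeply into the rarer, later population. For illustration, at 5% IgE and 50% recovery, two million cells yield exactly 50,000. At 3%, they yield only 30,000.

Could counting viable cells at submission absorb the damage? It corrects for cells already killed or lost in washes, provided enough remain, but not for a lower switched fraction among survivors. What about IgE captured on CD23 making unswitched cells look positive? Stripping followed by intracellular staining deals with that, and fixation stops further biological change during the sort.

I would not count on reaching both targets. With no margin, I think an IgE shortfall in at least one mouse is more likely than not, though I cannot predict its size, and IgG1 is much safer. I would collect the supernatants from parallel wells from each mouse and keep the cells for sorting in complete medium throughout, so that the routine frequencies apply, then submit a surplus to cover variation between mice.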